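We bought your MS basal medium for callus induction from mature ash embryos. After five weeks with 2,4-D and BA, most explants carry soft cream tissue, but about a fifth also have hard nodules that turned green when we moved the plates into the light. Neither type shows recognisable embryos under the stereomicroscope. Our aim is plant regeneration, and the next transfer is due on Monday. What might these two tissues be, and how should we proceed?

The soft cream tissue is most likely ordinary proliferating callus, and the green nodules are probably organised growth centres that may form shoots. The nodules are your better prospect, although some will contain only vascular tissue or make roots. Greening alone does not prove they can regenerate, and an absence of embryos at five weeks does not rule out embryogenesis.

On Monday, separate the two types and take most of the material off 2,4-D, which suppresses further development. Use MS with 3% sucrose and 7 to 8 g/L agar at pH 5.7, and keep track of the source embryo, because each is a different genotype.

Move the nodules, with a little surrounding tissue, to 3 mg/L BA plus 0.1 mg/L IBA, at 23 to 25°C under a 16 hour day. If you have enough, give half of them 0.5 mg/L thidiazuron as well, for one passage only.

Put about two thirds of the cream tissue on hormone-free medium in darkness or dim light, and keep the rest on the present medium as a reserve. Favour granular, opaque patches over watery ones. A quick squash in acetocarmine will help you choose: clusters of small, dense cells with prominent nuclei suggest embryogenic tissue, whereas large, vacuolated cells suggest ordinary callus. Slice a nodule too. Small, dense cells near the surface are encouraging, while a core of tracheids with no such layer is less so.

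Transfer every three to four weeks. Buds will have leaf primordia and stay joined to the callus, whereas embryos detach easily and develop a root pole. Elongate shoots on about 1 mg/L BA and root them on half strength MS with 1 mg/L IBA. Embryos that mature but stall may benefit from four to eight weeks at 4°C.

If nothing organises after two passages, restart with hypocotyls from freshly germinated embryos on the thidiazuron medium. If you specifically need somatic embryos, immature seed collected in summer is usually more responsive than mature seed.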